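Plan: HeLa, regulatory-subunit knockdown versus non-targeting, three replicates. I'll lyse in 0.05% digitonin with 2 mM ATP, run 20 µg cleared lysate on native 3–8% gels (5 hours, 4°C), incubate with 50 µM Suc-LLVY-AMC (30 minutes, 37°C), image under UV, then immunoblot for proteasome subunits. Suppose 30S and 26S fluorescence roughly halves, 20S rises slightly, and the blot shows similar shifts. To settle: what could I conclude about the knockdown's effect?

Let's start with what the fluorescence measures: peptide cleavage, which depends on both particle abundance and gate opening. Dimmer 26S and 30S bands could mean equally abundant but less active particles. Our blot falls too, though, so fewer particles is the simpler explanation. Free 20S is mostly gate-closed, so we shouldn't expect its gain in fluorescence to match the loss above it. Adding 0.02% SDS to a second overlay would show that pool more fully.

Could we be pulling the caps off during lysis or the five-hour run? Mild digitonin, ATP and cold all favour preservation, and we'd keep ATP and magnesium in the running buffer as usual. General dissociation would also affect the non-targeting lanes. To create a twofold difference, it would have to act selectively on knockdown particles, which would itself indicate a stability defect.

Assuming the knockdown is confirmed, we can conclude that it reduces assembled singly and doubly capped proteasomes, roughly halving their chymotrypsin-like activity per microgram of lysate, with a modest shift towards free 20S. The subunit is therefore needed for normal assembly or stability of 26S and 30S. We haven't distinguished between those two roles, or measured degradation of ubiquitinated proteins in cells.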